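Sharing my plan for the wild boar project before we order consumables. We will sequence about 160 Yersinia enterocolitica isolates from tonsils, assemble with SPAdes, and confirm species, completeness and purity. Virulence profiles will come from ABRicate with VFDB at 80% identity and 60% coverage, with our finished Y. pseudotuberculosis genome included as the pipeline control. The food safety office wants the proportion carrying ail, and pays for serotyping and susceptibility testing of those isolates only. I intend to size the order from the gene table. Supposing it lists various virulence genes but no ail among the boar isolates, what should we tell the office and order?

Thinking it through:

Could zero be the true answer? Yes. Wild boar often carry biotype 1A, which usually lacks ail but has other virulence genes. Still, boar tonsils can harbour pathogenic types, and some 1A strains carry ail. I would want to know that the search could find it.

Could poor assemblies hide it? That is unlikely across 160 checked genomes. Could plasmid loss? No, ail is chromosomal.

What about the reference? ABRicate compares nucleotides against a limited set of representative sequences. The ail of Y. enterocolitica differs substantially from that of Y. pestis and Y. pseudotuberculosis, enough that a match could fall below 80% identity. If the installed database represents ail only by the Y. pestis type, intact Y. enterocolitica copies could all go unreported. I am not sure which sequence your version holds.

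Wouldn't the control reveal that? No. Its ail is nearly identical to the Y. pestis gene, so it would pass in exactly this situation. Do the other virulence hits reassure me? They show that the software ran, but each depends on its own reference.

So a blank column could mean true absence or a mismatched reference. I consider the mismatch a serious enough risk that I would neither report zero nor size the order from that table. Tell the office that ail prevalence is pending one quick check. Search the assemblies with Y. enterocolitica's own ail sequence, including a known positive genome of that species, such as strain 8081, as the control. Then report that proportion and order for those isolates. If the control is detected and the boar isolates remain negative, report none detected among about 160 and order no serotyping or susceptibility consumables for this contract.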